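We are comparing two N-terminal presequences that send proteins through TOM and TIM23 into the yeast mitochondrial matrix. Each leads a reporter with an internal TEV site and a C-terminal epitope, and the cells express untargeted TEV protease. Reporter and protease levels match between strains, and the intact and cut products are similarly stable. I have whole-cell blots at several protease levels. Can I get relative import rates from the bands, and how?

Quantify the cleaved fraction, c, in each lane as the TEV product divided by all epitope-bearing reporter. Your blots are suitable for this comparison.

Such bands become misleading when protease can follow its substrate into the organelle and keep cutting, as probably happens in peroxisomes, which admit folded complexes. Your reporter passes through TOM and TIM23 as an unfolded chain, so it would shed any bound protease. Import should therefore end its exposure.

Use exposures in the linear range and a shared protease level at which both bands are clear. Run a protease-free sample so that you can distinguish normal presequence removal from TEV cleavage, and lyse rapidly under denaturing conditions to prevent cutting in the extract. Check that little uncut precursor is still waiting outside.

Then apply c = k_cut/(k_cut + k_import), which gives k_import/k_cut = (1 − c)/c. Dividing this value for one presequence by that for the other estimates their relative import rate. Repeat with independent cultures and confirm the order at a second protease level. The presequence giving less cleavage gets its cargo out of the cytosol sooner.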